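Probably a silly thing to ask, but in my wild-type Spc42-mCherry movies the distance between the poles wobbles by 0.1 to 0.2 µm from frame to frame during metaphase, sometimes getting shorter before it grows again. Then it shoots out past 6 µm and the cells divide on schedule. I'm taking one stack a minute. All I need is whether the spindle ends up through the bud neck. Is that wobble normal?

Yes, that's normal. Metaphase spindles in budding yeast sit at roughly 1.5 to 2 µm and lengthen and shorten a little as the forces on the poles fluctuate. Measurement adds some scatter too, since 0.1 to 0.2 µm is only a pixel or two on a typical setup, and a spindle that tilts looks shorter in a projection. Yours elongate past 6 µm and the cells divide on time, so there's nothing to fix.

One stack a minute is plenty for your question, and you can skip measuring the distance in every frame. Go to the frame where the poles are furthest apart, find the neck from brightfield or the cell outline, and score whether there's one pole in the mother and one in the bud.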